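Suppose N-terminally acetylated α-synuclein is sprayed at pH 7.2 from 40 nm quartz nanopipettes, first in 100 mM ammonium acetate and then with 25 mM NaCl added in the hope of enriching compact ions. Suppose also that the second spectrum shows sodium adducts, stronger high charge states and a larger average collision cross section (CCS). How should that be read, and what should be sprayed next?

Blaming the sodium adducts would misread this result, and adding more salt could lose the remaining compact ions. The reading follows from how the signal is built.

Electrospray distributes molecules among charge states z, with extended chains tending to take more charge. Let w(z) be each state's share of total intensity, including adducts, and p(z, Ω) its CCS distribution normalised to unit area. The overall distribution is P(Ω) = Σw(z)p(z, Ω), and the compact fraction is its area below a fixed boundary.

Shifting weight to highly charged, extended ions therefore lowers that fraction even if no individual mobility peak moves. For this disordered protein, the direction with NaCl reflects expansion in solution and is not set by adducts. Salt probably screens attraction between its oppositely charged ends. It may also change w(z) through charging or signal suppression, so sizing the expansion requires diffusion NMR or small-angle X-ray scattering.

Ammonium acetate alone can raise CCS too. Spray 20 mM without NaCl next, keeping one matched 100 mM sample to confirm the direction.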